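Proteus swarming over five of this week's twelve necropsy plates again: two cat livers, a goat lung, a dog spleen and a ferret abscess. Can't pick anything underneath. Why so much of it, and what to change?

Most likely it's post-mortem overgrowth or gut contamination, made worse by damp plates. A few Proteus cells can cover blood agar overnight, though it could be a real participant in the ferret abscess.

1. Check the intervals since death first. If those five carcasses waited longest, suspect invasion from the gut. Chill bodies promptly and sample the same day where possible.
2. Carryover at necropsy comes next, especially if the cases shared a table or session. Sample before opening the gut, sear the surface and use fresh sterile instruments for each organ. Culture the instruments and any rinse pot if cases cluster.
3. Wet agar encourages swarming, so dry plates with lids ajar until surface moisture has gone, usually 15 to 30 minutes. Incubate an uninoculated plate to check the batch.

Whatever the source, add MacConkey or CLED for Gram-negatives and Columbia CNA or phenylethyl alcohol blood agar for Gram-positives. Keep plain blood agar too, since Pasteurella usually won't grow on MacConkey, and read it at 12 to 16 hours. If swarming persists, use blood agar with 3 to 4% agar.

To rescue this week's cases, reculture retained tissue onto those media, or subculture a sweep from the first quadrant. Gram-stained impression smears and histology will help you judge significance, as bacteria without inflammation favour post-mortem invasion.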